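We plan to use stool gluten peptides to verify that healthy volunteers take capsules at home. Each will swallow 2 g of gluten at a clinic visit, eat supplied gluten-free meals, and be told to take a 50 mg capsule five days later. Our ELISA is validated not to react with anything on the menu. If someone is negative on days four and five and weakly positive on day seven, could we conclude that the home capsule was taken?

Cross-reaction with food is the usual doubt about a weak positive, and your validation covers that. However, you are inferring a new event from a signal's return, in someone who already has an older source. That inference fails wherever one source can deliver its output in separate instalments. Your clinic dose is such a source, so a volunteer who left the capsule in a drawer could be certified as adherent.

Gram doses of gluten can yield positive stools a week or more later with several negative days in between, perhaps because of retention or uneven spread through the stool. The weakness of the reading doesn't help, as late positives and fresh 50 mg positives cover similar ranges.

Record that result as "indeterminate, possible carryover", explaining that its timing fits the home capsule but delayed excretion cannot be excluded. To make the check informative, drop the clinic dose or move it to the end. Schedule the home capsule more than a week after any gram-scale intake, including ordinary diet, and require negative stools too. A fortnight is prudent but unproven. Then look for peptides 0.5 to 3 days after the capsule is due.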